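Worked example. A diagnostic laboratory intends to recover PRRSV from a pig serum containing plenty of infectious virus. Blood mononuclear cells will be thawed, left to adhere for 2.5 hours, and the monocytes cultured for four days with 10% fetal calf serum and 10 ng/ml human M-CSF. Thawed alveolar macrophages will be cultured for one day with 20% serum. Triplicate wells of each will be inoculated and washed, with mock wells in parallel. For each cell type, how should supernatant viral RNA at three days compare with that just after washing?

Let's start with entry, which depends on CD163. Could thawing or a human growth factor leave us without it? Alveolar macrophages begin rich in CD163 and generally remain permissive after freezing and a day's culture. Fresh monocytes are poorly permissive, but human M-CSF is active on pig cells, 10 ng/ml is a working dose, and four days in serum allows maturation and increased CD163 expression. We would need a near-total loss of susceptible cells to prevent isolation, which is unlikely.

Next, could leftover inoculum hide growth? Suppose, roughly, we add a million RNA copies and washing leaves a thousand to ten thousand. If only 1% of 100,000 cells become infected and each releases a thousand copies, we already gain a million. A cycle takes roughly 12 to 24 hours, so three days allows several rounds. We may run out of cells as the virus kills them, but the released RNA largely persists.

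We therefore expect supernatant viral RNA to rise clearly in both cell types, roughly a hundredfold to ten-thousandfold, or about 7 to 13 Ct lower than just after washing, while mocks stay negative. Which preparation yields more depends on the strain and donor.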